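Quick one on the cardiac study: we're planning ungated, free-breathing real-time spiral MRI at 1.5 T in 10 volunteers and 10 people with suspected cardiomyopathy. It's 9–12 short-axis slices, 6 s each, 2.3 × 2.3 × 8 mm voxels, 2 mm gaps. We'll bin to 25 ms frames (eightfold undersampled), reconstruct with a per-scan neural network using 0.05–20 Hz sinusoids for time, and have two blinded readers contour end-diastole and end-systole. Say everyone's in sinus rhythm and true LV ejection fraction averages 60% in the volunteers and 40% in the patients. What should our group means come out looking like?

Imagine our means came out wrong even though both readers agreed. We would look first at the reconstruction, because they both see the same images. If it smoothed away end-systole, we would overestimate the smallest volume and underestimate ejection fraction. With an end-diastolic volume of 150 mL, losing five points takes about 7.5 mL of extra end-systolic volume.

Is that likely? Our 25 ms frames support frequencies up to 20 Hz, matching the time encoding, while ventricular volume changes mostly at about 1 Hz and its first few harmonics. Volume also stays near its minimum for several tens of milliseconds. Each slice gives us 240 frames over roughly six or seven beats to constrain the eightfold undersampling, and the spread of frequencies accommodates breathing without forcing identical beats. Some smoothing may remain, but it probably costs only a point or two.

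The other place we'd look is the stack, since slices come from different beats and breathing positions. A shifted basal slice can move one person's result by several points. In sinus rhythm, though, beats are similar, and much of the positional error averages out across ten people. Choosing end-expiratory beats and using a consistent basal-slice rule will reduce it further.

We should expect means close to 60% in the volunteers and 40% in the patients, within roughly two or three points and perhaps slightly low. The gap of about 20 points should be preserved.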